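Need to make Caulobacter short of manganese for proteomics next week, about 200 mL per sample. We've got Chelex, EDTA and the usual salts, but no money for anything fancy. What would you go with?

I'd use Chelex-treated M2G, which has no added manganese, and compare it with the same batch plus 1 µM MnCl2. Avoid EDTA as the main treatment, because it also binds iron, zinc and calcium and disturbs the envelope, muddying the proteome.

Stir the phosphate and ammonium salts and the glucose stock with rinsed Chelex, about 10 g per liter, for a couple of hours. Remove the resin, adjust to pH 7 and filter sterilize. Then add 0.5 mM MgSO4, 0.5 mM CaCl2, about 1 µM zinc and the iron dose chosen in the pilot below, all from your purest stocks. Use plastic flasks soaked overnight in dilute HCl and rinsed with ultrapure water.

Wash the inoculum twice and preculture in each medium for about ten doublings to dilute stored manganese. Grow 200 mL in 1 L flasks at 30 °C, with four biological replicates, and harvest everything at an OD600 near 0.4. Wash cold and freeze, saving a spare pellet for metal analysis.

Run a 10 mL pilot this week with no added iron, 1 µM and your usual 10 µM, each with and without manganese. Iron may soften the shortage, since some enzymes can use either metal, though that is uncertain in Caulobacter. Pick the lowest dose that gives normal growth with manganese and use it in both arms, so you aren't profiling iron starvation.

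Slower growth that manganese rescues is good evidence of limitation, although cells can be depleted and still grow normally. If you see no difference, add another passage and suspect the iron stock, which often carries manganese. As a fallback, titrate EDTA from about 10 to 100 µM and use a dose that manganese rescues but zinc does not.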